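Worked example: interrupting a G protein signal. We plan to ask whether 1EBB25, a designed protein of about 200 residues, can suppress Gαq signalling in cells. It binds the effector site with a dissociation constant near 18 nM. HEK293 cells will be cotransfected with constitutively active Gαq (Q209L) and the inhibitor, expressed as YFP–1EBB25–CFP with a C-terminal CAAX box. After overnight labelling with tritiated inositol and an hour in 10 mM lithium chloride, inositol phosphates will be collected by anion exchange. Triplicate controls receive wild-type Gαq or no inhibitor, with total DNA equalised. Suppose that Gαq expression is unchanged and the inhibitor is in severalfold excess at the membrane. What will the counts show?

The counts report phospholipase C-β activity. Gαq Q209L hydrolyses GTP very poorly, so it stimulates the enzyme continuously, and lithium traps the labelled products as inositol phosphates. An inhibitor occupying the effector site competes directly with phospholipase C-β and needs no GTP hydrolysis to work.

The first question is whether that competition is strong enough. Phospholipase C-β also binds active Gαq tightly, but it is present only at endogenous levels. The inhibitor is in severalfold excess over Gαq, and the CAAX box concentrates it on the same membrane, where its effective concentration should lie far above 18 nM. Most Gαq should therefore be occupied. Since overexpressed Q209L may exceed the available phospholipase, a small free fraction could leave some signal, but preserving most of it would require far weaker binding than stated.

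The two fluorescent proteins also deserve consideration, since they could add steric obstruction or stabilise the inhibitor. To cause substantial suppression on their own, however, they would have to disrupt Gαq or phospholipase C-β without any specific affinity for either, which is unlikely at ordinary expression levels. Any obstruction they add after 1EBB25 binds still depends on that binding and lowers the counts further, while stabilisation is already included in the stated excess. Conversely, terminal fusions are unlikely to weaken binding by the orders of magnitude needed to defeat inhibition. A binding-defective version in the same fusion would formally establish specificity, but the prediction does not depend on it.

The counts should be low with wild-type Gαq, many times higher with Q209L alone, and strongly reduced with Q209L plus YFP–1EBB25–CFP, probably falling most of the way to the wild-type baseline. That result would show that the construct suppresses Gαq signalling in cells.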